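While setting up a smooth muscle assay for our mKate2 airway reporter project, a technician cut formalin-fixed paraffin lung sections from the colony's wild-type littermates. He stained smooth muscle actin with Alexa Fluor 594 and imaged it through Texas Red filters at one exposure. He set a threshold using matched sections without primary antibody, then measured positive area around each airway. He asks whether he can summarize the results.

He can go ahead. Red area becomes inflated when the tissue expresses mKate2, which can keep fluorescing after paraffin processing and shares filters with Alexa Fluor 594. These lungs came from wild-type animals, so they contain no reporter to contribute signal. His dye is suitable, and the sections without primary antibody account for autofluorescence and nonspecific secondary binding. He should keep the same threshold throughout, normalize muscle area to airway size as usual, and average the airways within each mouse before summarizing across animals.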